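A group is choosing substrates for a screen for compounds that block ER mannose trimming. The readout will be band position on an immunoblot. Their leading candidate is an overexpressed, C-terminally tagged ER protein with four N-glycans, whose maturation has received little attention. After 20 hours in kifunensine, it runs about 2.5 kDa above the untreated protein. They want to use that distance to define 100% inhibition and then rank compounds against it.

**1. The usual calibration divides each compound's shift by the kifunensine shift. What is wrong with that here?**

It assumes that the entire distance comes from sugar. Four glycans retaining four mannoses each would add 4 × 4 × 162 Da, or about 2.6 kDa, which looks convincing. However, an uncleaved signal sequence adds roughly 2–4 kDa and fits equally well. Overexpressed EDEM1 can stay shifted after long kifunensine exposure even with its N-glycans removed, possibly because its already slow signal cleavage is delayed. If this candidate behaves similarly, the screen could rank compounds partly by their effects on the polypeptide. The evidence comes from one protein at a high dose, so the group must test its own.

**2. How should they establish the usable range?**

They should check what is known about the candidate's signal cleavage and blot for the C-terminal tag, which detects both forms. The decisive step is to denature control and treated lysates and run each with and without PNGase F on one gel. The digested lanes should be adjacent, and digestion must be complete.

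The glycan contribution is approximately the gap before digestion minus the gap afterward. If the digested bands align, the full shift can serve as the reference. If, for example, 2 kDa remained, only about 0.5 kDa would reflect glycans, and another substrate would be a better choice.

**3. How could they explain a remaining gap?**

They should incubate microsomes in 0.1 M sodium carbonate, pH 11.5, for 30 minutes on ice and ultracentrifuge them through a sucrose cushion. Calreticulin should be released while calnexin pellets. A retained signal anchor predicts a larger pelleted share of the candidate after treatment. Aggregates also pellet, so solubility in 1% Triton X-100 needs a separate check. Signal retention remains a hypothesis until confirmed directly, for example by N-terminal mass spectrometry.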